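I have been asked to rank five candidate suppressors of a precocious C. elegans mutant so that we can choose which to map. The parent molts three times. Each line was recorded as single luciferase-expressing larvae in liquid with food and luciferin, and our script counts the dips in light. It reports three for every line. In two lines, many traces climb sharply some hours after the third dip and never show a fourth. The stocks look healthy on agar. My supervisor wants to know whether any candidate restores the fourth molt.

A quick ranking would reject all five lines and write off the bright animals as burst, possibly discarding two partial suppressors. Dips appear because molting larvae stop swallowing luciferin, but a molt in which the pharyngeal cuticle fails to shed can appear as a steep rise. The script would miss it.

First I will sort the traces into ordinary dips, a clean end to molting, a rise replacing a dip, a rise after a finished dip, and incomplete dips. Replacement suggests failed shedding, whereas a rise after the final molt could be bursting. Incomplete dips get flagged as possible abnormal molts. I will number events within each trace, since a slow mutant's third molt can fall near the wild-type fourth.

The deciding step is to repeat the run, stop after the rises, and recover animals with their well identities, including siblings with normal traces. The healthy stocks settle nothing, because the defect can be confined to liquid.

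Under differential interference contrast, I will check each head for old cuticle attached through the mouth plug or a partly torn-out pharynx, and each vulva for extruded tissue. Retained late embryos would argue against immediate death. They would not prove a vulval defect, since starvation also causes retention.

My table will give completed and attempted molts separately, with the culture conditions. Three dips plus confirmed shedding failure means four attempts, which I will score as partial suppression. For animals that really burst, the count is only a minimum. I would rerun those lines on cdk-1 RNAi to block vulva formation, beside an empty-vector control, and look for later molts.

The link to shedding rests on endpoint microscopy of lin-28; lin-46 animals, and the extra light is unexplained. I need to see our own animals' heads before recommending a line.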